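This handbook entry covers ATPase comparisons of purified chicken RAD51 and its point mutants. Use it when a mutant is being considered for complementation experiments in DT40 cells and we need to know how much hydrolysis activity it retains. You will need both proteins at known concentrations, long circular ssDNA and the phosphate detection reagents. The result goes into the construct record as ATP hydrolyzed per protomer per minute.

1. Calculate a starting DNA concentration, in μM nucleotides, as three times the protein concentration. Avoid defaulting to excess DNA. Human RAD51 slows beyond its optimum, which can make wild type resemble a mutant with little over half its turnover.

2. Assay every protein at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, with fixed protein and 1 mM ATP. This step matters most, because the evidence comes from human protein, and chicken RAD51 may peak elsewhere or simply plateau.

3. Compare the maxima. A lower peak at an unchanged ratio argues against weak binding. A peak displaced toward more DNA suggests faulty binding or assembly, so verify concentrations and run a binding assay.

4. Record whole curves as absolute rates, since elevated DNA-free activity distorts fold stimulation.

5. At a common optimum, vary ATP from 5 μM to 1 mM in triplicate, because saturating ATP conceals Km changes. Fit v = kcat[E][ATP]/(Km + [ATP]), where [E] is protomer concentration.

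6. Test strand exchange separately, since slow ATPases can remain proficient.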